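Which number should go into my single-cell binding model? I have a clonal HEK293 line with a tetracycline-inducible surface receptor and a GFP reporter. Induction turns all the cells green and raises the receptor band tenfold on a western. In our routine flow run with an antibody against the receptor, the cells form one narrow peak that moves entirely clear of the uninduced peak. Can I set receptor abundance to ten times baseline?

Yes, use tenfold. The time to hesitate is when a reporter is your only evidence of even expression. Another protein can build up in just a minority of uniformly green cells, so you would need to stain for it and measure that fraction before interpreting the blot per cell.

Your flow run already answers that question. The antibody detects the receptor itself, cell by cell, and the whole population rises together. The western's average is therefore a reasonable description of a typical cell, and you can model one population without any correction.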